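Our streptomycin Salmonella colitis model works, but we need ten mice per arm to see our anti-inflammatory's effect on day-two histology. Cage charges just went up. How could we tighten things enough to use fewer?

Your best gain is probably a less noisy readout. Score three blinded sections from the same cecal region, averaged per mouse, and measure edema and neutrophil counts on continuous scales. Try this on existing blocks first, since cutting the standard deviation by 20% relative to the effect takes ten mice to about seven.

Next, match sex, age and source, fix the dosing and harvest times, and randomize treatment within cages if drug transfer through feces is unlikely. Set a colonization threshold for exclusion beforehand.

If controls hit the score ceiling on day two, pilot a 24-hour harvest with fecal lipocalin-2, which may separate the groups better.

Because you pay per cage, seven mice may cost as much to house as ten, so fill cages and share controls across arms.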